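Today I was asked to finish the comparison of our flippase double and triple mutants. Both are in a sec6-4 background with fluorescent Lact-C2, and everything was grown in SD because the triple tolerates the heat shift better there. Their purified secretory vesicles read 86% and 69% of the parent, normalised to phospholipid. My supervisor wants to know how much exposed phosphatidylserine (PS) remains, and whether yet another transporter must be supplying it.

I am tempted to say that 69% remains, but that assumes vesicles without PS would be dark. After growth in SD, they can retain something like two-thirds of the signal. If ours do, the double has about 60% of normal exposure and the triple is close to zero. There might be nothing left for another transporter to explain.

That background estimate is shaky, and a value from rich medium would probably be too low. I need new, parallel preparations of the parent, both mutants and PS-free sec6-4 cho1Δ. All will carry the same probe and grow in SD plus 1 mM ethanolamine.

For each independent batch, I will confirm the Pma1 vesicle peak and scale its fluorescence per phospholipid to the parent's. Calling the mutant r and cho1Δ b, I get exposure from (r − b) / (1 − b). This takes a shared background and linear response on trust, and it widens my error bars.

Provided the controls separate, I will test each mutant against both. If the triple is indistinguishable from cho1Δ, I will write "no detectable exposed PS".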